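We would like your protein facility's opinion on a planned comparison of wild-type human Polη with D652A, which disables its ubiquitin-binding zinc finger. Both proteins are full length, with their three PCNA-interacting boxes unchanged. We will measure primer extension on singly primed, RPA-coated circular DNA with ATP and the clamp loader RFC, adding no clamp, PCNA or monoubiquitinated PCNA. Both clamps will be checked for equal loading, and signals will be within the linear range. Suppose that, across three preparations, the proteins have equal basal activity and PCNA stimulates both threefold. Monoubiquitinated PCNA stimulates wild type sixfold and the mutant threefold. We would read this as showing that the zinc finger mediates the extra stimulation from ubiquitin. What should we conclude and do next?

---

Let's see what a separation-of-function mutant has to do for this reasoning to work. It must lose one contact while keeping everything else the assay needs. My first worry would be that D652A simply makes a poorer enzyme, or disturbs the nearby C-terminal PCNA-interacting box. But basal activity is equal, and ordinary PCNA stimulates both proteins threefold across three preparations. General damage would hardly spare both of those activities and remove only the ubiquitin increment.

Could the PCNA-interacting boxes make the zinc finger redundant? With three of them present, the polymerase might already bind the clamp well enough to hide any contribution from ubiquitin. That would matter if wild type responded equally to the two clamps, but its stimulation doubles. Nor does the mutant seem to be stuck at an assay ceiling, since the signals are linear and wild type goes higher on the same substrate.

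Then I wonder whether the modified clamp just gets onto DNA better, or stays there longer. Loading is checked, and the circular template has no ends for a clamp to slide off. A greater supply of clamps should also help the mutant, which responds normally to PCNA. A stimulatory contaminant in the modified clamp preparation runs into the same difficulty, because it would have to discriminate between proteins differing at one residue.

What remains is whether that residue really reports on ubiquitin binding. From knowledge of this domain, rather than from your results, D652 lies on its ubiquitin-contacting helix and is not a zinc ligand. That fits a loss of recognition, and the mutant falls exactly to the unmodified PCNA level, as that explanation predicts.

None of these alternatives survives, so I would accept your reading with good confidence. The zinc finger mediates the additional twofold stimulation by monoubiquitinated PCNA under these primer extension conditions, while being dispensable for stimulation by PCNA itself. Run the comparison as designed and, if those are the numbers, write it up without further controls.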